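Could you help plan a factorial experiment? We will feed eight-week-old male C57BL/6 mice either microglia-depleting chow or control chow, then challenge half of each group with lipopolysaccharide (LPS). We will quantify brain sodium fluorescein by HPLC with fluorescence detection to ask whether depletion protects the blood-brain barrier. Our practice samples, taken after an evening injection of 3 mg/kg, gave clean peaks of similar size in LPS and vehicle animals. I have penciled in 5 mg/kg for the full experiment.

Change the challenge to two doses of 2 mg/kg. One injection can go from too little leak at 3 mg/kg to deaths at 5 mg/kg with no useful range between. HPLC cannot fix that, and unequal survival between diets would bias your comparison.

1. Obtain approval for a small pilot on control chow. The regimen has limited support, from young males, and other laboratories report mixed outcomes. Check survival and separation from vehicle before filling all four groups, and check tolerance in depleted mice too.
2. Maintain a 12-hour light/dark cycle, since constant darkness suppresses the effect.
3. Prepare one lot of E. coli O55:B5 LPS at 0.5 mg/mL in PBS. Thaw aliquots no more than twice.
4. On day 1, weigh the mice and inject 2 mg/kg or vehicle intraperitoneally, one hour after lights-off, under red light.
5. On day 2, give the same volumes at the same hour. Track weight and humane endpoints throughout.
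6. Twenty-four hours later, inject 100 µL of 100 mg/mL sodium fluorescein subcutaneously. After 45 minutes, anesthetize, collect serum, perfuse with cold heparinized PBS, and dissect.
7. Weigh and homogenize each region. Mix tissue supernatant and 1:200 serum separately 1:1 with 2% trichloroacetic acid. Refrigerate overnight, centrifuge, and dilute 1:1 in borate buffer.
8. Quantify against standards, having verified recovery and linearity on your column. Correct for dilutions, then divide fluorescein per gram of tissue by fluorescein per microliter of serum to obtain uptake in µL/g.
9. Test the interaction between diet and LPS, which tells you whether depletion changes the induced leak.

If the pilot signal is weak, examine lighting, injection times and LPS handling before considering a higher dose. Raised cortical Nos2 and Tnfa expression would support continuing inflammation. Avoid Evans blue and 3–70 kDa dextrans as checks, because they are not expected to cross.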